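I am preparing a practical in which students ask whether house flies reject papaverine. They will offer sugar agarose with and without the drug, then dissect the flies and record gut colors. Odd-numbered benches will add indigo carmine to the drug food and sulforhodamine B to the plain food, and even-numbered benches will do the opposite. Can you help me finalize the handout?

A pooled class result could exaggerate rejection and undercount the flies that ate. Papaverine reduces indigo carmine's visibility over time, so odd-numbered benches could miss drug meals.

Have every bench put sulforhodamine B (0.5 mg/mL) in the papaverine food and indigo carmine (0.25 mg/mL) in the plain food, varying only their positions. Add drug-free plates with both colors to measure dye preference. The evidence is qualitative, so before class, compare dyed foods with and without papaverine over your full preparation and feeding time, and confirm that both colors show in house fly guts.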